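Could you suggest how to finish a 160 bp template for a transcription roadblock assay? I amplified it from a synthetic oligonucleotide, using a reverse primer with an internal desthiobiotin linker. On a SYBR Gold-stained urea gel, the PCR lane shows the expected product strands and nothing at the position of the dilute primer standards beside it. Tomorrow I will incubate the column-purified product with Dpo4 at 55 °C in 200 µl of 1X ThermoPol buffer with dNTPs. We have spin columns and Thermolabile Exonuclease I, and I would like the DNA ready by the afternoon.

You can add the exonuclease straight to the finished Dpo4 reaction.

Direct addition causes trouble when a pool of primers survives PCR. On cooling to 37 °C, those primers can anneal through short complementary stretches, and Dpo4 can use the remaining dNTPs to make dimers that Exonuclease I cannot digest. Such samples, and samples nobody has examined, need a column between fill-in and digestion. Your sensitive gel picks up dilute standards yet shows no primer in the PCR lane, so amplification has essentially used them up. An additional column would only cost you time and DNA.

Here is the plan for tomorrow:

1. Complete the 55 °C incubation, cool the reaction, and withdraw a small reference aliquot.
2. Mix 1 µl of Thermolabile Exonuclease I into the roughly 200 µl reaction. The buffer already provides the magnesium it needs.
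3. Leave it at 37 °C for 4 minutes to clear any trace of single-stranded primer.
4. Move the sample to ice, wait for the block to reach 80 °C, and heat it for 1 minute.
5. Bind the DNA to a spin column, wash it twice, and recover it in 10 mM Tris-HCl, pH 8.0.
6. Load the reference and the final DNA side by side on both a native and a denaturing gel. Look for full-length template without primers or new smaller species.

Keep that last check, because support for this route is qualitative and no safe primer concentration has been established. In the unlikely event of a new band between the primer position and your template, gel-purify that batch. Otherwise you need no gel extraction, since starting from an oligonucleotide leaves no plasmid to remove.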